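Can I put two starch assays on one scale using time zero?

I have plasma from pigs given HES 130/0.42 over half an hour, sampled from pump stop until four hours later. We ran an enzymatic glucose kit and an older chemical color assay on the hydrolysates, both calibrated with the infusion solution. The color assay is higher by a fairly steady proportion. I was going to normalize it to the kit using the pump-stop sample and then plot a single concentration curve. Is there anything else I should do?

Best answer: Please don't normalize to that sample. Your time zero comes after half an hour of cleavage and elimination, and by then most of the rise in the starch's degree of substitution (DS) has happened. The probable reason is that lightly substituted material disappears first.

Your kit sees only glucose without hydroxyethyl groups, so circulating starch gives less signal per gram than your calibrator. A total-glucose assay should read around 15–30% higher at pump stop and remain about that far above it for four hours. A steady gap looks like a calibration fault, but removing it would make both curves too low.

Here is what I would do.

1. Confirm that your color reagent is o-toluidine, which responds to substituted and unsubstituted glucose. Take plasma and infusate standards through the same hot alkali digestion, ethanol precipitation, acid hydrolysis, and neutralization, then split each hydrolysate between the assays.

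2. Check the bag. Unsubstituted glucose (U) divided by total glucose (T) should be near 1 − DS₀, or 0.58 for a starting substitution of 0.42.

3. Make a proper agreement control by spiking infusate into ice-cold blank plasma and working it up at once. If the assays agree here but differ in dosed animals, that points to a real polymer change.

4. Plot the o-toluidine concentrations throughout, peak included.

5. Get each sample's DS from 1 − U/T, before converting glucose to HES. The color-to-kit concentration ratio equals (1 − DS₀)/(1 − DS). For instance, a DS of 0.52 would give 0.58/0.48, or about 1.21.

6. At each dose, test bag versus first sample separately from first versus later samples. To see the shift begin, you will need blood drawn while the pump runs.

The match in step 5 is just algebra, so don't present it as independent proof. Also, evidence for that percentage range is limited to one product in pigs. Use your own paired measurements instead of treating it as a multiplier.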